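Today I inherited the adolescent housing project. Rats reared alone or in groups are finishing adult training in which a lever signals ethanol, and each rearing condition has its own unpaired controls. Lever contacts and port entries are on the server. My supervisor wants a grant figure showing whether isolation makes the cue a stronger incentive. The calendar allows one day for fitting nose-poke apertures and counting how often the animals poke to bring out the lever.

Before comparing rearing conditions, I need to be able to detect conditioned reinforcement in either. With ethanol cues, the opening test may show nothing even though preference appears in some later sessions, sometimes only in sign-trackers. Two flat bars could wrongly suggest that housing is irrelevant. The essential change is to ask for four daily tests.

On day 0, I'll finish training and classify sign-trackers by lever engagement. If housing changes how many there are, that alone could shift the averages.

On day 1, the port comes out and both apertures go in. I'll allow a brief exploration with neither cue nor ethanol, and use the counts to balance side preferences when assigning the active aperture. No best duration is established, so I'll pilot one at which poking drops but persists. This won't secure a first-test effect. Exploration might hide early preference, but that is unproven, and the rats may simply learn the response gradually.

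On days 2 to 5, I'll test without ethanol. Each of the first three active pokes earns 2.5 seconds of lever, after which variable-ratio 2 applies. Inactive pokes earn nothing. Sessions last 30 minutes from the first active poke, or 60 minutes if there isn't one.

Within each rearing condition, my estimate is the paired rats' active-minus-inactive score less the unpaired rats' score. The grant question is whether those estimates differ. I'll model rearing, pairing, aperture and session together, with prespecified, corrected contrasts that include sign-trackers against other paired rats. One significant day beside a nonsignificant one doesn't demonstrate change.

The figure will show both apertures on every day, because preference can come and go. Earned-lever contacts get their own panel, as they demonstrate only attraction.

Results vary by lab. One laboratory's ethanol work shows the delay, while others commonly get food-cue effects in a single session with no habituation described. I'll check which timing our rats follow before drafting the caption.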